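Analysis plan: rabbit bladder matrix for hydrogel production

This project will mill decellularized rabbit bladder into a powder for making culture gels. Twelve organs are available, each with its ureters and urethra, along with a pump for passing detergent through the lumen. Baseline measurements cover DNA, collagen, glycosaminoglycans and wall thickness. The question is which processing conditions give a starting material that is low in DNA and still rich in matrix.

The design priority is to keep the bladder from filling. Inflating an intact organ seems a good way to drive detergent inward, but in rats it leaves two to three times as much DNA as open drainage and sacrifices much of the collagen and glycosaminoglycan. Tissue destined for milling has no need to stay closed.

The settings below come from rats and are unvalidated in rabbits, so a pilot will precede production.

1. Hold the organs at −80°C for 24 hours or longer, and let them thaw at room temperature.
2. Excise the apex. Liquid must cross the lumen and fall from this opening with nothing restricting it.
3. Cannulate both ureters, adapting the 26-gauge size used for rats to fit.
4. Begin at a provisional 3 ml/min, checking that liquid reaches the whole lining. If it collects or the wall swells, unblock or extend the opening. Repeat this check after every change in flow.
5. Run 1% Triton X-100 for 6 hours, then deionized water for 1 hour, then 1% sodium dodecyl sulfate (SDS) for 2 hours. Finish with 24 hours of deionized water.
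6. Repeat the baseline measurements and examine full-thickness DAPI sections. Look for an absence of nuclear material, with thickness and matrix content close to baseline.
7. If nuclei remain, verify drainage first, especially where the wall has thinned. Only then adjust SDS to the minimum time that clears them, which may differ in a larger organ.
8. Dry matched samples and calculate content per dry mass as content per wet mass divided by (1 − water fraction). Consider nuclease if DNA exceeds 50 ng/mg dry tissue.
9. Screen an extract for cytotoxicity before culturing cells with the material.

The remaining bladders will be processed only after the pilot meets these criteria.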